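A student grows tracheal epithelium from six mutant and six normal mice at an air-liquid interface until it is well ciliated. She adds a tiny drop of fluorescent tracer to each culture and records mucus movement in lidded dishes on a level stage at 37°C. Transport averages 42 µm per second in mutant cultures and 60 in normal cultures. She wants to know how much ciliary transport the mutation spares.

**1. When can tracer movement exaggerate ciliary function?**

In breathing mice, expiration can carry tracer despite motionless cilia. Labs report differing results, so investigators should check by comparing live animals with warm, freshly euthanized ones.

**2. Does that problem affect her recordings?**

It does not. Her dishes are covered, and no respiratory airflow crosses the mucus, so its directed movement reflects ciliary activity.

**3. What should she report?**

She should use the usual ratio, treating each donor mouse as one replicate. Mutant cultures retain 100 × 42/60 = 70% of normal transport, with no correction needed.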